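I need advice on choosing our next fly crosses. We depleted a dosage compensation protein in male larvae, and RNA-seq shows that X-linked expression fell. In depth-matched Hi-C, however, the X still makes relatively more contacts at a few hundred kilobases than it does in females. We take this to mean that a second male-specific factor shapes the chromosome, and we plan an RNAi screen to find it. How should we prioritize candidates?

Before choosing candidates, estimate how an X would fold if its only difference from the female X were having no partner. Your depleted males still have an unpaired X. Such a fibre is thought to be more flexible, favouring contacts at these distances, so the residue may need no second factor.

1. Build a semiflexible polymer model with female chromatin states and tethered homologs.
2. Restart it with the copies apart and no tethers, leaving all other settings alone. Allow refolding and sample a few hundred trajectories for each condition.
3. Fit log P = a + b log s, where P is contact frequency and s is separation, over about 50–375 kb.
4. Compare b(unpaired) − b(paired) with b(depleted male) − b(female), separately for active and inactive chromatin.

Depth matching cannot supply this baseline. Neither can phased female reads, which come from chromosomes that folded while paired.

A similar shift across states, near the simulated size, weakens the case for screening. A reproducible excess is worth pursuing, but vary the tethering first, since the estimate is model-dependent.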